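Why should a microtubule motor become more abundant in a cell's insoluble residue after a drug destroys the microtubules? Dynein does, probably because it moves to the nuclear envelope, which also survives detergent extraction. The "microtubule fraction" has other contributors, and the treatment itself can enlarge them.

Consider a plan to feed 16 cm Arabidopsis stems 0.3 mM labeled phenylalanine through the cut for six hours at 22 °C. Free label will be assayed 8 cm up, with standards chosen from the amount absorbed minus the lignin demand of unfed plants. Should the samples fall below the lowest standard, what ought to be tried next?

Once again a composite quantity is being read as one component, which therefore inherits the others' share. The unaccounted label corresponds to the residue, and feeding to the drug, since it can change a contribution assumed to be fixed. The likeness is one of accounting only. With dynein a loss can be hidden, whereas here a pool is overpredicted, and a sound extraction might be condemned.

The missing fact is that free label declines 20- to 30-fold above the basal 2 cm, while endogenous phenylalanine stays level. The lignifying base is the probable sink, and it appears to consume more when supplied with more. The next step is to assay rinsed 2 cm segments from the cut upward. For a basal value near 70 nmol/g, center the upper-stem standards near 4, span roughly 0.2 to 100, and refine the range with a pilot extract.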